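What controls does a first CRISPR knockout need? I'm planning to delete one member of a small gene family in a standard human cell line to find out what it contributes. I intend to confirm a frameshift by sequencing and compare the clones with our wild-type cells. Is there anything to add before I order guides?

Find out which family members your cells actually make. Wild-type lines can lack one, as with FASTKD2 in HAP1, where findings vary from lab to lab. Should your target be silent, a perfect frameshift removes no protein. Should a paralog be silent, your knockout leaves two members missing.

Run RT-PCR and immunoblots for the whole family on your own stock, including an expressing line so that you can trust an empty lane. Plan to repeat the blots on the clones, because paralogs can go up or down. Order the guides once you know what you're starting with.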